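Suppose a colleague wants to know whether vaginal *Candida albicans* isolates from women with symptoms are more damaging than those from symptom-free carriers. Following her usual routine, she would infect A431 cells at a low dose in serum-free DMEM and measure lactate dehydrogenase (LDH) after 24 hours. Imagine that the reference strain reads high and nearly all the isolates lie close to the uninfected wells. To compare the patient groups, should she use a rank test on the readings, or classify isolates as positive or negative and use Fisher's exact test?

An LDH reading combines background with enzyme leaked from injured cells, so it reflects only the damage that a strain does under the conditions supplied. With most readings at background, either test would largely compare noise and could miss a real difference between the groups.

Her routine relies too heavily on the vigorous reference. It forms hyphae in shaken, serum-free DMEM, where vaginal isolates can filament poorly. That might account for her low values, or her inoculum might be too small for weak strains to register.

Most isolates filament in buffered RPMI-1640, although its superiority for measuring damage isn't established. If her cells tolerate it, she should try 24-hour infections in serum-free, phenol red-free RPMI at one yeast per 100 cells. One plate should compare this with DMEM, covering four to six isolates, the reference, a higher dose, and uninfected and full-lysis wells for each medium.

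She should apply neither test yet. Once the pilot identifies conditions that detect isolates without saturating the reference, she should repeat the panel under them and compare the patient groups on those readings.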